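How can a heart appear to gain tissue that it has lost? In certain zebrafish mutants, cells of the heart's outer covering accumulate and express a pacemaker reporter, although the pacemaker itself is missing.

Counts from the mouse abdominal cavity mislead too. The macrophage marker CD115 is shared by apparent dendritic cells, so macrophage totals swell unless another stain splits them. In each case, one identifier merges two populations.

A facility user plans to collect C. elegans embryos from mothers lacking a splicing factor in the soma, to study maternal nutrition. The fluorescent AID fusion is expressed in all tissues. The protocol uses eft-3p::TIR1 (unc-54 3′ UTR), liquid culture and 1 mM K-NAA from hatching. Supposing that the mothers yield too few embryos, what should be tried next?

Here the identifier is the driver, and the merged populations may be soma and germ line. Low yield could be blamed on a somatic need, and a workable project abandoned, when germ cells have simply lost their own factor.

We advise users that eft-3p::TIR1 can strongly deplete germline proteins, probably through slight TIR1 expression there. Some labs see this and others don't, so first bring treated mothers for imaging. Include untagged worms for background and tagged worms without TIR1 as the reference. Next compare germline-only sun-1p with intestinal ges-1p, imaging those too. If sun-1p reproduces the low yield, the factor has a germline role. Collect embryos using a somatic driver that measurably spares germ cells.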